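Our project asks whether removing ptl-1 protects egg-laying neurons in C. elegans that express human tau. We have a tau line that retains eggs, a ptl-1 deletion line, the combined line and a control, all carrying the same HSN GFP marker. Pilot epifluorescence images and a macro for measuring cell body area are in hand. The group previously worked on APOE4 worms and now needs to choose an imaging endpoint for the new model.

The candidate endpoint will be proximal axon path. Area is unsuitable because ptl-1 deletion alone produces larger-looking, dimmer somas. Path follows dysfunction in young APOE4 adults, but that evidence is from one laboratory and may not extend to tau.

1. Imaging cohorts will receive FUdR from mid-to-late L4, preventing distortion by larvae and selective loss of bagged worms.
2. A blinded observer will initially assess 80–100 animals per line on adult day 3.
3. Direct ventral routes and anterior routes with one ventral corner will count as normal. Added corners near 90°, atypical segments near 45° and anterior hooks will count as abnormal, even when unbroken.
4. Abnormal fractions will undergo chi-squared comparison, supported by traced lengths.
5. Blebs, beads and absences will form a second endpoint, with missing somas checked by DIC.
6. L4 and day 1 images, including soma position, will distinguish faulty development from later change.

We will adopt either endpoint only if it parallels bagging in unsterilized siblings and places the deletion-only line close to control.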